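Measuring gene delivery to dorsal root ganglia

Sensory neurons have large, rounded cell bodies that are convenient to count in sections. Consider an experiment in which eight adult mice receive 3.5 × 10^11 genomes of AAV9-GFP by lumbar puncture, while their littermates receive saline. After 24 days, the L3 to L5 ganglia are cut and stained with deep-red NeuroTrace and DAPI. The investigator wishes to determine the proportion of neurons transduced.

A counterstain gives a fair denominator only if treatment leaves it unchanged. NeuroTrace labels ribosomal RNA, and after such doses it can disappear from some intensely fluorescent neurons, possibly because overexpression disturbs protein synthesis. Selection by NeuroTrace then preferentially discards positives.

The investigator should begin blind, with GFP concealed, by outlining the N stained neurons that show nuclei. Unsaturated GFP images are then searched for nucleated, neuron-like cells left without outlines. A single threshold from saline tissue identifies P positives in the first set and A in the second. Each animal's result is 100 × (P + A)/(N + A), quoted alongside 100 × P/N. This adjustment awaits validation, and its size must be measured in each experiment. Another neuronal marker helps reveal cells lacking both signals.

Percentages also say nothing about neurons that have vanished. These may leave nodules of satellite cells, whose small, crowded nuclei are recorded but excluded from the count. Neighboring hematoxylin and eosin sections are graded blind, from normal tissue through excess mononuclear cells to nodules replacing several neurons. When lesions are present, the result applies only to the neurons that survived.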